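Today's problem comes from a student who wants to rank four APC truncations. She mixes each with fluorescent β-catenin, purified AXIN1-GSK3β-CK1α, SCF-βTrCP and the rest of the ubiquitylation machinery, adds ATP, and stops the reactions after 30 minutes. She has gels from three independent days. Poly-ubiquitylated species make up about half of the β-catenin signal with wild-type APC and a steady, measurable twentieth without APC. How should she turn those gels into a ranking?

These ladders form because kinases mark β-catenin for the ligase, and APC speeds up the marking. When AXIN1-bound kinases modify much of the substrate unaided, variants look alike, and you must partially inhibit GSK3 in every tube to separate them. But look at her no-APC lane. It converts only a twentieth, giving a tenfold window with substrate to spare. She needs no inhibitor. For each variant, she should take the poly-ubiquitylated fraction, subtract the no-APC fraction, divide by the same difference for wild type, and rank the three-day averages.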